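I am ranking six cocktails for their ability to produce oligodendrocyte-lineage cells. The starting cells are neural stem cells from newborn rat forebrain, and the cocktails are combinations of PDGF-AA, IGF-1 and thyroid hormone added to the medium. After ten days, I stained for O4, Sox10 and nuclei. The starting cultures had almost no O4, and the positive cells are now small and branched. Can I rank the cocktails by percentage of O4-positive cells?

Yes, you can. O4 misleads when Sox10 is forcibly expressed in adipose stromal cells, where it switches on O4 without full conversion. That setting calls for myelin-associated glycoprotein plus morphology, after at least three to four weeks.

You are giving soluble factors to neural stem cells, and Sox10 is only something you stained for. O4 therefore reflects ordinary lineage progression, and ten days is reasonable. Calculate 100 × O4-positive cells / intact nuclei, compare with basal medium across independent preparations, and report total cell numbers as well.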